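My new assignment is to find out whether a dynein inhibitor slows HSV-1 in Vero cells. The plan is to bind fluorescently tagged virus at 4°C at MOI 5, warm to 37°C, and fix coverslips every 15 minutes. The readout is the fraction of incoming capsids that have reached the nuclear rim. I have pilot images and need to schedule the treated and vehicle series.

The usual first choice is cold binding followed by warming to 37°C, and I should check whether that is enough. It falls short when pooled samples are meant to represent stages of viral gene expression. Cells start expressing at scattered times even after simultaneous nuclear entry, apparently because of events within the nucleus. For that job I would consider 39°C and an MOI near 20.

But I'm scoring capsids arriving at the nuclear rim. My measurement is over before those events begin, so they cannot blur it. Cold binding controls what I need, which is a common starting point for entry and transport. The remaining spread in arrival is part of what I'm measuring.

I'll keep MOI 5 and 37°C. I'll bind for an hour, rinse away free virus with cold PBS, add warm medium and fix on schedule, handling inhibitor and vehicle side by side. Then I'll score the images blind and compare arrival curves across independent infections.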